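Can a signal change while the thing it measures stays put? Resazurin fluorescence is used to count living cells, yet anti-androgen drugs can increase it in prostate cancer cultures without adding any cells. Each cell appears to process more dye. Any readout that the subject must actively generate is open to such interference.

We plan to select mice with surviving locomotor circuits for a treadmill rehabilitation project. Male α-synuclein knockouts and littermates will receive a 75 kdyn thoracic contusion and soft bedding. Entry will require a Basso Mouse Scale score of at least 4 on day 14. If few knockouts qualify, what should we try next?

The entry test demands an output whose production the mutation may alter, so it could misjudge the underlying capacity.

| Part | Culture | Mouse |
|---|---|---|
| Quantity wanted | Cell number | Surviving circuits |
| Signal | Fluorescence | Stepping |
| Suspect step | Dye conversion | Dopamine drive |
| Error | Too high | Too low |

The direction is a particular fact about these knockouts. They can score about two points below controls despite better axon sparing and normal activity, probably because injury uncovers weak drive. Suitable animals could be excluded.

Before softening the injury, challenge both genotypes with the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally. Score just before and 15 minutes afterwards, noting who reaches plantar stepping, and measure movement time with and without drug. Knockouts that step temporarily, without becoming more active, probably retain usable circuits. Equal gains in both genotypes would instead suggest nonspecific facilitation.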